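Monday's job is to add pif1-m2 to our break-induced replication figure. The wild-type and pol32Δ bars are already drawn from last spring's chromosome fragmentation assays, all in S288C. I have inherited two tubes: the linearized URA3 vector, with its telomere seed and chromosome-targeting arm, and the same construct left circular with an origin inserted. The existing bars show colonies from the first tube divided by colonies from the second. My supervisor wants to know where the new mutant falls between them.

The circle looks safe because it needs no repair, but it keeps the telomere seed. A plasmid like that can transform wild type and pol32 perfectly well and still give nothing in pif1-m2. With zero colonies I would have no ratio. With a handful I could get an inflated one and miss a real defect. I cannot count on heavier plating to solve that.

So I need a different denominator, and that means redoing the existing bars too. A seed-free plasmid may transform better even in wild type, lowering every ratio. Putting a new mutant value beside last spring's values could exaggerate its defect.

First, I will get a URA3 CEN/ARS plasmid and confirm from its map that it has no telomeric sequence.

Second, I will pilot both circles in all three strains. The failure is known for only one vector, so ours deserves a check. I will plate the entire pif1-m2 transformation with the old circle undiluted, and use the pilot to set dilutions for everything else.

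Third, I will split each competent preparation between 100 ng of linear vector and 100 ng of the seed-free plasmid, running all three strains together in at least three independent experiments.

Fourth, I will read the raw control counts before calculating anything. If both circles fail, I should suspect my cells or plates. If only the old circle fails, and only in pif1-m2, that points to a plasmid incompatibility and tells me nothing about repair. To blame the seed itself, I would have to test the same backbone without it.

Fifth, I will calculate efficiency as (linear colonies / fraction plated) divided by (seed-free colonies / fraction plated), and redraw the figure from the new data alone.

Some repair may remain in pif1-m2, probably because a little Pif1 still enters the nucleus, so I will not describe it as a null.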